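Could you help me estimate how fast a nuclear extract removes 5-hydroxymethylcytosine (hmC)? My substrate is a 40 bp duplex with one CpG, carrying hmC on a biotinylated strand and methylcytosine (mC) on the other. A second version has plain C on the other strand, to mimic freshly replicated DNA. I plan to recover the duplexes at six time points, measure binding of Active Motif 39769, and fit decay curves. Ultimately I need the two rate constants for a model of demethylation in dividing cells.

Change the readout before fitting anything. On short duplexes, this polyclonal binds hmC opposite mC or hmC, but barely binds hmC opposite C. Your replication mimic would look nearly empty at time zero. If the extract methylated its other strand, the signal could even rise with no new hmC. An mC/mC control would stay almost blank and give no warning.

Fully denature the DNA before it meets the antibody:

1. Stop each reaction, purify the DNA and capture it on streptavidin beads.
2. Separate the strands with alkali and wash the partner away so it cannot reanneal.
3. Return the beads to neutral binding buffer, then add the antibody.
4. Convert signal to hmC per recovered strand, using identically treated standards made from known mixtures of hmC and unmodified strands.

Both substrates are now measured as the same single strand, whatever it was paired with during the reaction. If the decay is first order, fit H(t) = H(0) × exp(−kt) to each series, where H is hmC per strand, and put those two values of k into your model.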